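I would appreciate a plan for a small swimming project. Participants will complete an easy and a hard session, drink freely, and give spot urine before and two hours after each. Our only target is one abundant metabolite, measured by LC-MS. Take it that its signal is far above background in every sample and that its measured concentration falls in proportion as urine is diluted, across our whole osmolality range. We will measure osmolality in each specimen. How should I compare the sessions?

Divide each sample's concentration by that same sample's osmolality. This is the right correction for your target, and it keeps differences in drinking from dominating the comparison.

Division goes wrong when a reading does not follow dilution, or becomes too weak to quantify in watery urine. A fixed reading divided by a falling osmolality appears to climb. Your metabolite is well clear of background throughout and dilutes in proportion, so neither problem applies. If water lowers osmolality to a quarter, it lowers the concentration to a quarter too, and the ratio is unchanged.

1. Mix each specimen well, and measure the metabolite and osmolality from the same void. Use your usual calibration and quality controls, with samples from both sessions randomized through the run.

2. Calculate the normalized value as concentration divided by osmolality. With concentration in micromoles per liter and osmolality in milliosmoles per kilogram, state those units and use them throughout.

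3. For each swimmer and session, divide the two-hour normalized value by the pre-swim normalized value. Take the logarithm of this ratio, so that increases and decreases are treated symmetrically.

4. Subtract each swimmer's easy-session log ratio from their hard-session log ratio. Analyze these paired differences, using a paired t-test on the log ratios if the differences are roughly normal.

5. Back-transform the mean difference and its confidence interval. This tells you how much larger or smaller the fold change is after the hard session.

6. Report the osmolalities alongside the result, and describe the outcome as metabolite concentration relative to total urinary solutes.

The sessions do not need to match in osmolality, because dilution cancels within each sample. There is also no reason to remove the dilute specimens or add a screening stage for this analyte. Keep all the samples, apply plain division, and run the paired comparison.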